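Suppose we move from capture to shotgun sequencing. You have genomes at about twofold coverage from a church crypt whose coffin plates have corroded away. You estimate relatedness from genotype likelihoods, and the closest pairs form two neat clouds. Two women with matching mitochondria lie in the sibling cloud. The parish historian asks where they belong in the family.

What has that plot actually told you? It has compressed all their chromosomes into an estimate of k0, the fraction with no shared ancestral copy. Genotype errors can imitate unshared DNA in shotgun data too, and an overestimate can put mother and daughter in the sibling cloud. We lack a reliable figure for how often, so check every close pair before assigning generations, however good the coverage.

Impute each genome on its own and call identical-by-descent segments longer than 12 cM. Mother and daughter share essentially end to end. Sisters leave about a quarter uncovered.

Then return to the reads, draw one allele per site, and plot mismatch in windows. Call the unrelated average b. Widen your windows from 1 Mb until sampling error is well below a quarter of b. Sisters step among b, 0.75b and 0.5b, while mother and daughter remain on the middle step. Put secure pairs alongside for comparison.

Believe those two pictures over the cloud when they agree. When they don't, tell the historian that you can establish only first-degree kinship.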